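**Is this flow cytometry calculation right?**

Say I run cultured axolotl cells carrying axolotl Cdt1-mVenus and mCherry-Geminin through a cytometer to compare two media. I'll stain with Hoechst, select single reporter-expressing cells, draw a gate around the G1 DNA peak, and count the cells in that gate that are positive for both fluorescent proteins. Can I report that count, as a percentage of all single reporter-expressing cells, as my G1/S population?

**Best answer:** Most people would simply call the double-positives G1/S, and with your gating that is correct.

The reading goes wrong when a reporter also shows both colors from G2/M through mitosis, as some labs find with this pair, and cells are classified by color alone. Those late-cycle cells have doubled DNA, so your Hoechst gate already leaves them out.

Use identical fluorescence thresholds for both media. Divide the gated double-positive count by all single reporter-expressing cells, multiply by 100, and report the result as G1/S.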